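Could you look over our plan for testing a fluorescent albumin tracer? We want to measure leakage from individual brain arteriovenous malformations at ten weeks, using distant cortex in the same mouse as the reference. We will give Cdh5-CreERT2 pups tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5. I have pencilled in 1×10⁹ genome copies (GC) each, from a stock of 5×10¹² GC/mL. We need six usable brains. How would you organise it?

Lower the dose to about 3×10⁷ GC before anything else. Your figure looks small beside doses for broad gene delivery, but rare transduction events are enough to start these malformations. The average number per brain is approximately the dose divided by 1.6×10⁷ GC. You would be making around sixty, leaving little dependable reference cortex and risking deaths before week ten. The lower amount should give about two.

Using PBS containing 0.001% Pluronic F-68, take your stock through 1:100 and 1:10 dilutions, then mix three parts with two parts buffer. Inject 10 µL under anaesthesia and give 100 µg tamoxifen subcutaneously during that session.

Treat my estimate as provisional, since the supporting data are limited and facilities measure titres differently. Try 1×10⁷, 3×10⁷ and 1×10⁸ GC first, checking spacing and survival at ten weeks.

Roughly one brain in seven will have no lesion. If you also lose a fifth of the mice, six usable brains require nine Cre-positive pups, plus spares. Map each whole brain before choosing its reference region.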